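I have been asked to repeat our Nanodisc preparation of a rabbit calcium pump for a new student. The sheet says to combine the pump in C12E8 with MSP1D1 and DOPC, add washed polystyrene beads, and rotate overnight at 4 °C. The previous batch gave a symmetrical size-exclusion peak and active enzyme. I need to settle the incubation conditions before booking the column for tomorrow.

Does the cold matter here? It does when methyl-β-cyclodextrin removes the detergent. Capture is then so quick that even fluid DOPC probably cannot rearrange in time, and I would assemble for 10–15 minutes at 30 °C before chilling. But this sheet uses beads, which withdraw detergent gradually, so that reason for warming does not apply. DOPC is also well above its phase transition at 4 °C. I will rotate overnight in the cold as written, take off the beads, and check the peak and activity as usual.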